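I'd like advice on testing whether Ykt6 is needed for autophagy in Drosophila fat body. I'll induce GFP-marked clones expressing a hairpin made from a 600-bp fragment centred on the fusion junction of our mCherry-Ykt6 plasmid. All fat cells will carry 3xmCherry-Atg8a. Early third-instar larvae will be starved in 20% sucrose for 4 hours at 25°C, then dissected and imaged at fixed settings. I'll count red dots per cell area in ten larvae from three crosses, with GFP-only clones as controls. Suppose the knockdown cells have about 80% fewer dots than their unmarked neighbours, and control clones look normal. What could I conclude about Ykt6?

You could conclude nothing about Ykt6 yet, because the hairpin also targets your reporter. Chance off-target matches are possible with any RNAi, but this one is built in: a fragment centred on the junction contains roughly 300 bp of mCherry. It will silence 3xmCherry-Atg8a in the clones, removing red dots even if autophagy is normal. Neighbours and GFP-only clones lack the hairpin, so they cannot control for this. Diffuse red fluorescence will probably fall too.

Repeat with two non-overlapping hairpins containing only Ykt6 sequence, ideally with an RNAi-resistant rescue. Meanwhile, you can assess your existing clones by staining endogenous Atg8a with a far-red secondary.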